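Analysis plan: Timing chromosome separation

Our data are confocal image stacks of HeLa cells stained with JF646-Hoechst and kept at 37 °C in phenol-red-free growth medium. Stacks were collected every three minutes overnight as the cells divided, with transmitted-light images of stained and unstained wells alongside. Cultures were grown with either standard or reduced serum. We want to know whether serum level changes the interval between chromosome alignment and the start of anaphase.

The recordings will be analysed as acquired, and further replicates will use the same medium.

The imaging solution deserves a second look when this probe is used for single-molecule PAINT in fixed, permeabilised bacteria. In that setting, PBS gives fewer photons than 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0, although binding times are similar. Our cells are alive and dividing, and we are timing the movement of whole chromosomes. The brightness gain cannot be assumed in living cells, and that mixture would not support normal division. Growth medium is the correct choice.

A scorer unaware of serum level will mark the first frame with a complete metaphase plate and the first with separating chromosomes. The interval is the frame difference multiplied by three minutes. Cells still in metaphase when recording ends will be treated as censored. We will compare conditions using independent cultures as replicates, and compare division frequency in stained and unstained wells to check for effects of the stain.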